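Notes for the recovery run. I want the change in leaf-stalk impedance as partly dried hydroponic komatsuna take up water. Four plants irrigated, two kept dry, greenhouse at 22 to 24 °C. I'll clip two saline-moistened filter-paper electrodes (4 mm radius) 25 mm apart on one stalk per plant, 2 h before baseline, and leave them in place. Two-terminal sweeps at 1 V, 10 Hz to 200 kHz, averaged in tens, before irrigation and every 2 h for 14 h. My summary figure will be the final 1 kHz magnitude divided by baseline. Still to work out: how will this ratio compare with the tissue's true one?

Your current passes through metal, wet paper, cuticle and stalk, then out through a second contact. A two-terminal reading includes all of these, and at 1 kHz the contacts on a waxy stalk can contribute substantially. Even a constant contact impedance would not cancel in your ratio, because it adds to the tissue impedance and pulls the ratio towards one.

The larger problem is where the saline goes. Each pad has an area of about half a square centimetre and holds roughly ten microlitres, yet must stay unchanged for 16 hours in greenhouse air. That much water can evaporate within hours even when partly covered by a clip. Initially, concentrating salt and its entry into the stalk may lower the impedance. Then the liquid bridge shrinks, salt crystallises and contact impedance rises steeply, potentially beyond that of the tissue. The two-hour wait merely starts this process before baseline, and averaging sweeps cannot remove it.

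For a rough illustration ignoring phase, suppose the tissue falls from 40 to 28 kilohms, a true ratio of 0.70. If the contacts rise from 10 to 30 kilohms, you measure 58 divided by 50, or 1.16. Your two dry plants might reveal the drift, but cannot reliably correct it, because their tissue is still drying and each pad dries differently.

Expect your ratio to be higher than the tissue's true one, understating the fall on rehydration and quite possibly exceeding one despite recovery. Use sealed gel contacts, or pads sealed against evaporation, and check them for 16 hours on a steadily watered plant. Then fit the full sweeps with a separate contact term at each time and report the ratio of fitted tissue resistance, or use four electrodes. Fitting can handle moderate drift, but will not rescue a pad that has dried out.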